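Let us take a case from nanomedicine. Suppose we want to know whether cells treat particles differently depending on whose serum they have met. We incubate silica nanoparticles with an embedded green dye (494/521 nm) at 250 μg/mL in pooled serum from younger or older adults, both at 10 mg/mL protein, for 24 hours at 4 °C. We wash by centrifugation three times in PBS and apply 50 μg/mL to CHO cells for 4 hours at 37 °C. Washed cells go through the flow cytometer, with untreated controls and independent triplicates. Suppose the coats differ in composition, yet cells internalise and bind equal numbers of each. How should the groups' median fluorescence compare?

A cell's green signal is its autofluorescence plus the number of particles it carries multiplied by the brightness of each. Cytometry counts both surface-bound and internalised particles, and both numbers are stipulated to be equal. The question is therefore whether the two coats could give the particles different brightnesses.

Proteins can quench or enhance a dye by touching it or changing its immediate surroundings. Here, however, the dye is embedded in silica, and the proteins adsorb outside, out of contact with most of it. A protein layer some nanometres thick also absorbs negligibly at 494 and 521 nm, and its own fluorescence under blue excitation is tiny beside that of a dye-loaded particle. To shift the result by even 10%, one coat would have to alter a substantial share of the dye molecules while the other did not. That is unlikely for two coats drawn from adult human serum at the same protein concentration, with unbound material removed by three washes.

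A second possibility arises after uptake. The wavelengths suggest a fluorescein-like dye, which can dim in acidic endosomes if protons reach it through the silica. This could lower the signal in both groups, but it would separate them only if the coats sent substantially different fractions of the particles into compartments of different acidity. Over four hours, both sets should mostly follow the same endosomal route towards lysosomes, so any dimming should be largely shared.

The two groups should therefore have essentially the same median fluorescence, within the scatter of the triplicates, and both should lie clearly above the untreated controls. A difference in coat composition alone should not produce a difference in signal when cells bind and internalise equal numbers of particles.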